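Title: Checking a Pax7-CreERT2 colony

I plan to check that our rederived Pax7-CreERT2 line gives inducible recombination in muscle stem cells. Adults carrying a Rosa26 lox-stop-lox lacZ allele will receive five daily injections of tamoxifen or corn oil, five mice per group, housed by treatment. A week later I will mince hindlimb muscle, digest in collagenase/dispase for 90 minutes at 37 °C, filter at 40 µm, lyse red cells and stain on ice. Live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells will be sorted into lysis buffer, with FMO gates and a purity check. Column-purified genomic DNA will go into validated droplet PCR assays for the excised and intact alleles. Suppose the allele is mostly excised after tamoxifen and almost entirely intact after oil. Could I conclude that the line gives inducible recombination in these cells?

Recombination at a lacZ reporter is usually read by staining, which depends on cells making enough enzyme to detect. Quiescent muscle stem cells have little cytoplasm and low biosynthetic activity, so staining could undercount them. Here, however, the readout is the DNA itself, and validated assays for both allele states work regardless of reporter expression.

Isolation raises a different concern, because surface staining is simplest in cells that need no digestion. Ninety minutes in warm protease can trim epitopes and begins to activate satellite cells. However, CD34 and α7-integrin generally remain usable after collagenase/dispase, and the FMO gates and purity check support the sort. Stress changes transcription quickly, but it cannot restore an excised cassette. If digestion somehow triggered CreERT2 without ligand, the oil samples would show excision too.

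The sorted population could also include other cells. Fibroblastic, endothelial or blood cells would contribute intact alleles and lower the apparent efficiency, so they would not create a mostly excised result. Myonuclei, which would dilute the signal in whole muscle, are largely removed by filtration and gating on live, marker-positive cells. Excised DNA circles might persist in these nondividing cells and register in an assay targeting the stop cassette, but that would again understate recombination.

Tamoxifen-independent activity or germline excision would be evident in the oil group, and housing by treatment limits drug transfer between animals. Residual tamoxifen may still be acting a week after dosing. That matters for precisely timed lineage tracing, but any resulting excision is still induced. Rosa26 recombines readily, so the efficiency may not carry over to other floxed genes, and specificity relative to other tissues is untested. Neither is part of the stated claim.

Go ahead as planned. Mostly excised alleles after tamoxifen, against almost entirely intact alleles after oil, would support inducible recombination in these muscle stem cells with high confidence. The risk that the preparation or assay produced that contrast artificially is low.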